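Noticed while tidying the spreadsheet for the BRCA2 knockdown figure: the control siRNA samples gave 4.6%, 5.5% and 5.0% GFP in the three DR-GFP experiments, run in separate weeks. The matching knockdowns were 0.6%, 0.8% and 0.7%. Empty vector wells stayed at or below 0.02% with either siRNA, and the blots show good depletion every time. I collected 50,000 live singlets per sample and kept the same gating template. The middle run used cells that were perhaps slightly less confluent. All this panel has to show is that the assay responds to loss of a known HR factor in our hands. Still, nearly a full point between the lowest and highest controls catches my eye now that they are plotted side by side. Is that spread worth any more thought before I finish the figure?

No, that spread is normal for DR-GFP experiments run in separate weeks, and I can finish the figure. The controls average 5.0% with a standard deviation of 0.45, or about 9% relative variation, which is tight for an assay that depends on transient transfection. The confluence difference might have contributed, but it needs no follow-up.

What matters is the comparison within each run. The knockdowns are 13%, 15% and 14% of their matched controls, so BRCA2 depletion gives about a sevenfold drop every time. Background is at least thirty times lower than even the knockdown signal, the lowest sample still contains about 300 green events, and the blots confirm depletion.

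I'll plot the raw percentages with all three pairs visible, joining the points by experiment, and put a representative blot alongside. Raw values suit this panel because they show the assay's working range, and setting every control to 100% would hide that. The legend will state three independent experiments, 50,000 live singlets per sample and empty vector background at or below 0.02%. If a p value is wanted, I'll use a paired t test on the log-transformed percentages, since the effect is proportional.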